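When a little activity produces a full response, most of that activity can vanish unnoticed. Mutate a bacterial sensor kinase, and its reporter in cells may behave perfectly. Purify the enzyme, and you find that it phosphorylates itself feebly. What remained was enough for the reporter.

Or delete a receptor from many neurons in one region of a mouse's brain. The animal may still pass tasks requiring that region, possibly because the untouched neurons carry the load. In both cases the distant outcome understates the loss.

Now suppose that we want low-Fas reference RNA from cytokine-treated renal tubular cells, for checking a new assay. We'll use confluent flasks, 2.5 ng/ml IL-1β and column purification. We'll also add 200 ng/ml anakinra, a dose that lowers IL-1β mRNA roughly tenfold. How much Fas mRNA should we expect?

Again we are removing part of an input and counting on the output to follow. Think of residual receptor signalling as the feeble kinase, and Fas as its reporter. You couldn't deduce this, but Fas is nearly maximal at about 0.04 ng/ml. Expect it to stay fully induced, probably because we would need to remove over 98% of the ligand activity. Our low reference would be high.

Two genes under one receptor can need very different antagonist doses, so choose yours on Fas. Dilute IL-1β until Fas reaches baseline, below 1 pg/ml if needed. Pick a challenge that just induces it fully, titrate anakinra within its nontoxic range, and collect reference RNA only if Fas itself returns near baseline.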